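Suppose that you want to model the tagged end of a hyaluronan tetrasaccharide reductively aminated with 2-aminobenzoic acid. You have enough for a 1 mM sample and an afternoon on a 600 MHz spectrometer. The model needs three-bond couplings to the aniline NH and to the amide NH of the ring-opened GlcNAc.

**What would most people try first?** They would choose pH 6, expecting exchange to erase the amide above 9. For this compound, that misses the best conditions for the two protons together.

**How should you measure the couplings?** Use pH 9.4 and 5 °C in 95% H2O/5% D2O, and read both NH splittings from the 1D proton spectrum. The amide remains readable there, for reasons still unsettled.

**Can you add restraints obtained at pH 6?** Yes. Check that the nonexchangeable shifts match at the two pH values, then combine the sets.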